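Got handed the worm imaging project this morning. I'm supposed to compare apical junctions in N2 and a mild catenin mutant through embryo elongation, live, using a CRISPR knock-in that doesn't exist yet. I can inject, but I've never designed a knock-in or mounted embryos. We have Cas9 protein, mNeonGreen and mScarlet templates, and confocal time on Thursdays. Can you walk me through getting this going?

I'd tag DLG-1 at its C terminus with mNeonGreen, which marks junctions without altering the cadherin complex. Check CGC first, since existing knock-ins could save a month.

1. Choose a guide cutting near the stop codon. Amplify mNeonGreen with a flexible linker and 35-base homology arms, silently disrupting the guide site.
2. Inject about 30 N2 adults with Cas9 RNP, 25 ng/µl melted donor and rol-6 marker.
3. Screen progeny from roller-rich plates for fluorescence, homozygose, sequence and check hatching.
4. Cross the tag into the mutant, checking linkage first.
5. Cut embryos into M9, mount on 2% agarose, and seal with Vaseline.
6. Image from bean stage at 20°C, taking 1 µm steps every five minutes at low power.

Practice mounting this Thursday, and compare genotypes before twitching starts near 1.75-fold.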